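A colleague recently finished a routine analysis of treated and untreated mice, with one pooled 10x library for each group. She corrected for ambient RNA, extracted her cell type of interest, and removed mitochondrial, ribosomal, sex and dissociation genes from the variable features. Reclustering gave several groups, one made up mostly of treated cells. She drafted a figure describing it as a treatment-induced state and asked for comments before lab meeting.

Each library is captured and amplified as a unit, so its technical quirks are shared by all the cells in it. Here those quirks coincide exactly with treatment. Her precautions would not reliably catch Cmss1 and Cdk8, two unremarkable protein-coding genes that can be inflated throughout a mouse library and help produce such a cluster.

My main request is that she return to the cell types she set aside. Within each major type, she should compare treated with untreated cells and note genes that differ more than twofold, in the same direction, every time. A few functionally unconnected genes would suggest a library effect, whereas a concerted response deserves to stay.

She should then withhold the suspects, plus Cmss1, Cdk8, Gm42418 and Malat1, from the variable features, keep their counts, and repeat scaling, PCA and clustering. Those names come from observation and may be harmless here, which comparing the two runs will show. If her cluster dissolves, the figure should go. If it persists with coherent markers, it is a candidate state awaiting replicate libraries.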